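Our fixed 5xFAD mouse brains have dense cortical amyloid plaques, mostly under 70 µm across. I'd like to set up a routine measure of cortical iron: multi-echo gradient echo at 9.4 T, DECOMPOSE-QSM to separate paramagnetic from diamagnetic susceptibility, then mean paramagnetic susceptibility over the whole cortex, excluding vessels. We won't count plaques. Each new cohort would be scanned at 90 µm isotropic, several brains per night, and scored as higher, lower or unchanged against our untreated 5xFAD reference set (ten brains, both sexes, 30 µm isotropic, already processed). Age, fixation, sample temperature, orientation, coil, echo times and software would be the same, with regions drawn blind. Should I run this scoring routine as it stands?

Let's see what could move this number without any change in iron. Fixation alters relaxation, temperature changes paramagnetic susceptibility, and orientation changes myelin's contribution, but you've matched all three. Trapped blood is paramagnetic, and you're excluding vessels. Coil, echo times and software are the same too.

That leaves voxel size, which buys your throughput. Going from 30 to 90 µm makes each voxel 27 times larger. At first that seems harmless, since you aren't counting plaques, and a simple mean over the cortex shouldn't care how finely you divide it. But is this a simple mean? DECOMPOSE first fits a nonlinear model to each voxel's signal, and you average only the paramagnetic part afterwards. So voxel size also determines what the model has to untangle.

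Picture a 60 µm plaque containing diamagnetic amyloid and paramagnetic iron. At 30 µm it occupies several voxels, and some of its surrounding field appears as measurable phase. At 90 µm it fills about 15% of one voxel. Opposing contributions partly cancel in the phase, and field variation that was previously resolved becomes extra signal decay.

Could DECOMPOSE recover that? It is designed to separate sources within a voxel, but it does so through an idealized relationship between susceptibility and decay. There's no guarantee that it gives the same answer for a partly resolved plaque as for an unresolved one, and your plaques make exactly that transition. Even the vessel exclusion changes, since small vessels you could mask at 30 µm will blend into cortex at 90 µm.

I'd therefore expect a systematic offset, though I can't tell you its size or be sure of its direction. Every new cohort would carry it relative to the reference, so neither blinding nor more brains would remove it. An unchanged cohort could score as altered, or a real treatment effect could disappear. Shrinking the finished reference maps wouldn't help either, because the separation has already happened.

So I wouldn't run it as it stands. Keep the 90 µm protocol, but first rebuild the untreated reference by scanning and processing it the same way. Use the original ten brains only if their time in storage still matches your cohorts, and otherwise use newly matched untreated brains.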